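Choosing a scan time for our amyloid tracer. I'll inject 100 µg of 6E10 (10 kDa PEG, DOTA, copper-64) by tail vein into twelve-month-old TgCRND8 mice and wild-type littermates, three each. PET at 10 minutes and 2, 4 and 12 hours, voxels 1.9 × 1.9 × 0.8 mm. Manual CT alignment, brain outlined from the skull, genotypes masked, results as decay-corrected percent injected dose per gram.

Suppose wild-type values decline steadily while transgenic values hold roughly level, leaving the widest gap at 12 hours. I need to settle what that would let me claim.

If I ended up wrong despite masking and matched littermates, I'd suspect my assumption about where the counts came from. Little antibody enters the brain, so blood contributes much of the signal, and slower clearance in transgenics could mimic retention. Could circulating amyloid-beta cause that? My dose is about 0.7 nmol, against roughly picomoles of plasma peptide, so most tracer stays unbound. A clearance difference large enough to flatten the curve seems unlikely.

Could coarse voxels and manual alignment create the gap? They admit signal from outside the brain, but that should affect both genotypes similarly and mostly dilute a whole-brain difference.

What my controls really can't see is the binding site. 6E10 recognises vascular amyloid, soluble amyloid-beta and human APP as well as plaques, and wild types lack all these human targets. Vascular deposits could contribute appreciably at this age, which limits how specifically I word the result.

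I could claim that the tracer is retained more in transgenic brain, consistent with target binding while background clears, and that 12 hours separates the genotypes best among the times tested. I'd scan then, about one copper-64 half-life after injection. I couldn't call that the optimum, since the gap may keep widening, and claiming parenchymal plaque binding would require locating the tracer in perfused sections.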